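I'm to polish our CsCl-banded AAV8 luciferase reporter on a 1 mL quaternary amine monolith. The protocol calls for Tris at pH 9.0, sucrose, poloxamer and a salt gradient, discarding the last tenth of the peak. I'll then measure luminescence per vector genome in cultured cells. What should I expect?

I'd be trusting one position to mean one thing, when anything else landing there would be invisible. Plant genotypers meet this when a related locus gives a PCR band of the expected length and is scored as the intact gene.

My lookalikes are full capsids with the VP1 N-terminus exposed, which CsCl leaves in. This buffer lacks magnesium, so I expect one handsome peak, and little change from trimming it.

For AAV8, 10 mM MgCl₂ draws those particles into a late peak, and I can't assume that 2 mM would. I'll put 10 mM in both running buffers, dilute the feed without it, run to about 250 mM NaCl, drop the late peak and neutralize promptly. The evidence for its lower potency is thin, so I'll compare several matched genome doses and expect a modest gain, about 1.2-fold at best if the late peak holds a sixth of the genomes.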